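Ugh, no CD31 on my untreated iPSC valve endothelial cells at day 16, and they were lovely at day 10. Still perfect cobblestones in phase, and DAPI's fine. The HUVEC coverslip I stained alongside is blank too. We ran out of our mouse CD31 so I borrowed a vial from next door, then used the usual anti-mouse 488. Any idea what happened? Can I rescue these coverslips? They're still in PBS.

My bet is that the borrowed CD31 wasn't raised in mouse, so your secondary can't see it. Blank HUVECs point to the staining, and your cells are probably fine.

Check the host on the vial. If it's rabbit, sheep or goat, add the matching secondary at about 1:500 for an hour at room temperature, wash and image. For a goat or sheep primary, block with BSA or donkey serum.

If it is mouse, check that it recognises human CD31 and suits your fixation, then restain overnight at 4°C with a proven antibody and fresh secondary. VE-cadherin would also confirm their identity.

The coverslips should keep for a week in PBS in the fridge, so try the rescue on the HUVECs first.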